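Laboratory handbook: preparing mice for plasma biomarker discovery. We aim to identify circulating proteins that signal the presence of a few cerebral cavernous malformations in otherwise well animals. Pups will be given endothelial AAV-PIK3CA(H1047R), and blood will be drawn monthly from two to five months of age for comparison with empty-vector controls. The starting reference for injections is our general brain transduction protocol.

Calibrate dose against lesion count before banking plasma.

1. Pilot from the usual dose down to about 1×10⁷ genome copies (GC). Modest dilution can fail: in neonatal mice, endothelial AAV-KRAS(G12D) gives dozens of malformations and early deaths at 1×10⁹ GC, but about two at 3×10⁷ GC. PIK3CA may need a different amount.
2. Record survival to five months and count lesions throughout the brain, since markers from overloaded mice could reflect general illness.
3. Refine about threefold at a time, and enrol at the dose leaving most mice alive with one to three lesions.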